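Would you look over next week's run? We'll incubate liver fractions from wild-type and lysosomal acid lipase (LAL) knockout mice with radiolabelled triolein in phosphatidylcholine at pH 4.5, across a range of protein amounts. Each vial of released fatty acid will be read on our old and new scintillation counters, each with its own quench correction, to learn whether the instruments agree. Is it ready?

Quenching by liver extracts is the standard concern, and your corrections take care of it. I also noticed the single emulsifier, because enzymes often slow down when a minimal mixture replaces their native environment. LAL needs negatively charged phospholipids for full activity, so on phosphatidylcholine alone, wild type may look no better than a knockout relying on its other acid lipases. Anyone measuring the deficiency should include phosphatidylinositol.

That can mislead only if the conclusion rests on how active LAL was. Yours rests on two readings of the same vial. LAL may well release less fatty acid than it could, but both counters receive exactly the same radioactivity.

Go ahead with the emulsion you have. Count every vial, blanks included, on both machines, then plot each pair's difference against its mean to see whether they agree across your working range.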